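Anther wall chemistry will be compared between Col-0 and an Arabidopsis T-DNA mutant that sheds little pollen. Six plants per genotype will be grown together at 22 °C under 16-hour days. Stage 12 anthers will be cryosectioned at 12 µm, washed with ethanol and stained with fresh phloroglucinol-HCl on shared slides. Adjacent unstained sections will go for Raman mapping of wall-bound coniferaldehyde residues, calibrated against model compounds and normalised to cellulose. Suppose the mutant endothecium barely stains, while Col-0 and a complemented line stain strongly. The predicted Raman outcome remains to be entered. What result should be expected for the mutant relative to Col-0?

The prediction depends on how closely the stain and the Raman measurement report the same chemistry. Acidic phloroglucinol forms its colour mainly with hydroxycinnamaldehyde residues, coniferaldehyde prominent among them. Weak staining would be an uncertain guide to total lignin, since a polymer can be abundant yet poor in aldehydes. Here, however, the Raman target is coniferaldehyde itself, and the ethanol wash removes soluble aldehydes that might otherwise contribute colour.

The most concrete route to disagreement lies in the denominator. A mutant that sheds little pollen may fail to build endothecial thickenings, losing cellulose together with lignin and apparently leaving their ratio intact. Yet the primary wall would remain, supplying cellulose with very little coniferaldehyde. Loss of the lignified bands would therefore still lower the ratio across the endothecium, although perhaps by less than the staining suggests.

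Alternatively, the residues could be present but escape detection by the reagent. Sections of 12 µm expose cut walls directly to a small molecule in strong acid, leaving little scope for restricted access. Fresh reagent and strongly stained controls on shared slides exclude general staining failure. Delayed lignification within stage 12 could explain pale walls, but adjacent sections share the same developmental state, so both methods would register that delay. Restoration in the complemented line further ties the difference to the disrupted gene.

Spectral overlap also deserves consideration, because ferulate esters and the phenolics of retained pollen scatter near the aromatic band at 1600 reciprocal centimetres. Mapping separates the endothecium from the locule contents, while model compounds help distinguish conjugated aldehydes from related structures. Residual overlap could raise the apparent floor, but is unlikely to erase so large a contrast.

The outcome to enter is a substantially lower cellulose-normalised coniferaldehyde signal in the mutant endothecium than in Col-0. Confidence in the direction is high, although the visual intensity of the stain does not support a numerical estimate of the decrease.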